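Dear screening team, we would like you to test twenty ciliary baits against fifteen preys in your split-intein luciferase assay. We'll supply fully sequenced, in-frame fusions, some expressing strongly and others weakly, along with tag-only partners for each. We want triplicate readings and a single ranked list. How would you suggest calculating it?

Faulty fusions are the usual concern, but your sequencing covers cloning errors. The harder matter is putting unlike samples on one scale, because an internal reference adds its own distortion if it varies otherwise than assumed. When one side of a mouse ear receives ultraviolet light, for example, deep pigment on the shaded side unaccountably falls, so using that side as the baseline exaggerates the gain.

Your natural baseline is B × P, the bait's tag-only signal times the prey's. Background in this assay can change much less than that product does. Dividing would therefore oversell your weak expressers and hide real partners among the strong ones.

Please also send some non-ciliary constructs, so that we can assemble about eighty presumed negatives covering your range of B × P. We'll run everything together, fit log signal against log(B × P) on the negatives alone, and list your pairs by how far they exceed that line.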